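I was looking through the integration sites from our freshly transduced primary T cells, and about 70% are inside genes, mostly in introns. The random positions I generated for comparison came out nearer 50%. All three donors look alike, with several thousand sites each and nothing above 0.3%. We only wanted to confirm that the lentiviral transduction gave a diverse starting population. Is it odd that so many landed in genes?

No, that's just what a lentiviral vector should do. HIV-derived integrase binds the host protein LEDGF/p75, which steers integration into the bodies of actively transcribed genes, and around 70 to 80% of sites in genes is typical for T cells. Most fall in introns because introns make up the great majority of a gene's length. Your random figure is sensible too, as genes cover roughly half the genome, depending on the annotation.

Your data also answer the question you set out to ask. Several thousand sites per donor, with none above 0.3% and the same picture in all three, is a diverse, polyclonal starting population. The true number of clones is probably much higher, since each library samples only a small part of the culture. You don't need any further experiments to go ahead.

For the write-up, give each donor's DNA input, number of unique sites and largest site's share, along with vector copy number if you have it. If you plan to follow these cells, keep a baseline pellet or DNA and use the same input and analysis settings later, so that differences in sampling don't look like a loss of diversity.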